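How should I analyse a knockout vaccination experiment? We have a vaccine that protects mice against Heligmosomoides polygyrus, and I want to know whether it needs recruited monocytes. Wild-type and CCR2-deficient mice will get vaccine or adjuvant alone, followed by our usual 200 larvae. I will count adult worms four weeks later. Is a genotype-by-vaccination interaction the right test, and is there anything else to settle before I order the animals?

That test needs four groups alive at the count, and you may have only three. The larvae develop in the gut wall and break back into the lumen around days 7–9. Unvaccinated CCR2-deficient mice can die with intestinal bleeding at that point, while vaccinated knockouts survive and clear the worms. Design the experiment so that it can answer your question without the knockout controls.

1. Pilot the challenge in a few unvaccinated knockouts. Evidence for these deaths is thin, and the risk may vary with colony, microbiota and dose.
2. Agree humane endpoints first. Check weight, pallor, posture and faecal blood closely on days 6–10, record every death or cull, and examine the intestine for bleeding.
3. If the pilot shows losses, sample unvaccinated knockouts and matched comparators on days 5–6. This measures establishment and cell recruitment, but it is too early for expulsion. A lower dose for every group might save the late count, though it needs its own pilot.
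4. Above all, make **vaccinated knockouts versus vaccinated wild types** your main late comparison. Report the difference in burden with a confidence interval, and use wild-type adjuvant controls to show that the challenge worked.
5. Calculate protection as 1 − (vaccinated mean / control mean), saying when the controls are wild type. Test the interaction only if all four groups remain largely intact.
6. Show survival beside the counts. A lost group is unavailable, never zero, and a few survivors may be unrepresentative.
7. Confirm that the targeted cells are reduced in the intestine, and search the gut wall for live worms.

If both vaccinated groups are nearly free of worms, CCR2 is dispensable for clearance, although other macrophages may still matter. Deaths among unvaccinated knockouts would point to a separate role in surviving infection, whose mechanism remains unknown.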